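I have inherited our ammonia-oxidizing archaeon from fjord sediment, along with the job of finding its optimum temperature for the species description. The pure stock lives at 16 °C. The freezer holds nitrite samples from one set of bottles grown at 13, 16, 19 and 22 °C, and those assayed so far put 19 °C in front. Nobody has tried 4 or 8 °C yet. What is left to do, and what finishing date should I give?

I can't call 19 °C yet, because a slow cold-water oxidizer may start fastest at a temperature it cannot sustain. I'll take 16, 19 and 22 °C through at least three passages, keeping dilution and transfer nitrite fixed, and compare slopes of ln(nitrite) against time with the 16 °C control. One subculture won't do, since slowing can continue past the second passage. My optimum will be the fastest temperature whose rate holds. Evidence for such fading is limited, so 19 °C may survive. The cold bottles start today, and I'll ask for at least a year.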